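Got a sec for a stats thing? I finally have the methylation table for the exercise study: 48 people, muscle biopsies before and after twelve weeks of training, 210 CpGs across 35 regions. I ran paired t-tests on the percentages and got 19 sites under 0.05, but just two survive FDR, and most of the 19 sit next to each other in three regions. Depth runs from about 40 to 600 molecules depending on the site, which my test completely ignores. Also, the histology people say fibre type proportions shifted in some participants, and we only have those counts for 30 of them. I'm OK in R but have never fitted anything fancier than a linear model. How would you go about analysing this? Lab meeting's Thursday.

I'd make the 35 regions your unit of analysis. Neighbouring CpGs move together, so your clustered hits are encouraging, though they aren't independent confirmations. For Thursday, average the CpGs within each region for each biopsy, run paired t-tests, and apply FDR across all 35. Show the changes in percentage points with confidence intervals, plus paired plots for the three regions, and mention that you ran the per-site analysis first.

Ignoring depth mostly costs power, so your tests weren't invalid. To include it, fit each region's counts with glmmTMB(cbind(meth, unmeth) ~ time + cpg + (1|person) + (1|person:time), family = betabinomial, data = d), with cpg as a factor. The person:time term stops CpGs from one biopsy counting as independent evidence. If it won't converge, stay with the averages.

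Treat fibre type as a sensitivity analysis. In the 30 with counts, regress each region's methylation change on the change in type I proportion, without centring it. The intercept estimates the change with no fibre shift, so compare it with the unadjusted mean in those same 30. If it shrinks substantially, composition may explain part of the effect, whereas a larger p-value alone may just reflect fewer people.

Finally, check that before and after biopsies weren't processed in separate batches, because that would mimic a training effect.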